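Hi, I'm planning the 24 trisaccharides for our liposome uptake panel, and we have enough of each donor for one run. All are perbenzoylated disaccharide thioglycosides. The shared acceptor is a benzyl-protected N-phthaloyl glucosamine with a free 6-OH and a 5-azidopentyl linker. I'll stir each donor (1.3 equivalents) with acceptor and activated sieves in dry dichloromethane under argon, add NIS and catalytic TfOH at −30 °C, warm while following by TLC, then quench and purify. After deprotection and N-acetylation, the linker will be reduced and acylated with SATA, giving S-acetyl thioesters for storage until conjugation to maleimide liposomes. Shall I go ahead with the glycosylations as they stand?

With one run per donor, I care most about a reaction that looks successful and isn't. TLC will show the acceptor disappearing and a new spot forming, which could be the trisaccharide, its other anomer or an orthoester. All three have the same mass.

A 2-O-benzoate on the reacting sugar directs 1,2-trans coupling, so the wrong anomer should be minor. A 1→2-linked donor would lack that participation, but nothing here suggests one. Orthoester formation is plausible with a primary alcohol in the cold, especially as sieves consume some acid. However, benzoates are less prone to it than acetates, and warming with TfOH is just what rearranges orthoesters to glycosides. Any survivor would show in the routine NMR of the purified product and could usually be rearranged with acid, without needing fresh donor.

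Loss of the donor spot could also mean hydrolysis, but dry solvent, sieves and argon limit that, and 1.3 equivalents leaves some margin. No reaction at −30 °C could simply reflect these disarmed donors being slow, which warming under TLC control accommodates. The unhindered 6-OH is a good partner for them.

I also need to consider whether the activator could silently damage the acceptor. The azide, phthalimide and benzyl ethers all normally tolerate NIS/TfOH, and the linker has no alkene to iodinate. The acceptor is an O-glycoside, so there is no second thioglycoside to activate or transfer. Sulfur on the linker would be a concern, but SATA goes on long after the oxidant has gone. Later, hydrogenolysis of the benzyls would also reduce the azide, so it belongs after N-acetylation, but that has no bearing on these couplings.

I see no risk here beyond the ordinary variation in yield between donors, so I would go ahead with the glycosylations as they stand.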